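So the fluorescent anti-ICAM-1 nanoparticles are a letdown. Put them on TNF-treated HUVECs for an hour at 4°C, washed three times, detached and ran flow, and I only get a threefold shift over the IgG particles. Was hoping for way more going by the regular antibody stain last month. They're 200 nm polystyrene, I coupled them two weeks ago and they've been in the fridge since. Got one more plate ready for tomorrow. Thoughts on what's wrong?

My first suspect is detaching after labelling. At 4°C the particles stay on the surface, where trypsin and pipetting can strip them off. Tomorrow, detach first with EDTA or brief Accutase, then label in suspension.

The possibilities, likeliest first, are these:

1. Particles are lost or never arrive. In an hour, cold 200 nm polystyrene diffuses only about 0.1 mm and barely settles. Rotate 100,000 cells in 100 µL with 1% BSA for an hour, trying 1,000 and 10,000 particles per cell.
2. The IgG background is high, squeezing the ratio. If it sits well above unstained cells, block the particles with BSA and favour the lower dose.
3. The conjugate is weak or aggregated, though two weeks refrigerated is usually fine. Today, check for clumps, bath sonicate briefly, and test for antibody with a fluorescent secondary. Spin and resuspend to remove any competing free antibody.
4. Induction was weaker this time. Use fresh TNF at 10 ng/mL overnight, leave some wells untreated, and stain an aliquot with your regular antibody.

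Also label one well your old way and image it before and after detaching. Bright cells that turn dim confirm stripping, while poor particle binding in suspension despite a strong antibody stain points to the conjugate. In that case, recouple or use biotinylated antibody with streptavidin particles.

Even good particles may give a smaller fold shift than free antibody, because far fewer fit on each cell and each sticky one is bright.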